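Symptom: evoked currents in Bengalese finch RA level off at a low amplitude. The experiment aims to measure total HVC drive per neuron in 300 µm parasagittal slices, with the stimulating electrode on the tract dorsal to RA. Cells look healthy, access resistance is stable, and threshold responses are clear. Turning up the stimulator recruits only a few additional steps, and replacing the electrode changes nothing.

Suspect severed axons. Even when two nuclei are equally lateral, the tract joining them may bend out of a parasagittal slice. Glue one hemisphere by its medial face to a wedge, dorsal side down, and slice the other flat. Start near 26°, but treat that as a guess, since it comes from limited zebra finch experience and is species-specific. Compare saturated evoked currents under matched conditions, trying nearby angles as needed. Adopt the plane giving the largest maximum with unchanged single-fiber responses, and use it for every bird.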